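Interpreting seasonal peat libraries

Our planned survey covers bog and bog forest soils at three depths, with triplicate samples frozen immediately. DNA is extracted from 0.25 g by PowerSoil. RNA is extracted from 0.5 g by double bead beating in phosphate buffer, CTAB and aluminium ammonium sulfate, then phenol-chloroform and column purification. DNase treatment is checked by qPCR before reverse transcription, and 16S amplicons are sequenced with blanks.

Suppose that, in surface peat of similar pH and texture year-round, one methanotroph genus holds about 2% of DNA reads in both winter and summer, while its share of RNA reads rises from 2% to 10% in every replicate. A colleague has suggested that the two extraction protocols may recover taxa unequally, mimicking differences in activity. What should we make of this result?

I start with what these extractions assume. Standard soil methods were largely developed on mineral soils and rely on adequate lysis and manageable humic contamination. Peat is fibrous, acidic and rich in humics, but the aluminium salt, CTAB and column cleanup address the contamination, and double bead beating helps with lysis.

Could the protocols still recover taxa unequally? They probably do, so I wouldn't interpret a single RNA-to-DNA ratio literally. However, I am comparing winter RNA with summer RNA from the same protocol, and a fixed bias acts on both. To create this result, relative RNA recovery for this genus would have to change about fivefold with season in every replicate, while DNA recovery stayed put. With similar pH and texture year-round, that seems unlikely.

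I also consider whether everyone else's RNA fell. That would require roughly an 80% summer decline across the rest of the community, which is improbable in warming peat, although these shares cannot give absolute amounts.

I would read this as a real seasonal increase in the genus's share of community ribosomes at steady relative abundance, consistent with greater summer activity. Extraction bias doesn't plausibly explain it. It does not mean fivefold faster methane oxidation, which would need a rate measurement.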